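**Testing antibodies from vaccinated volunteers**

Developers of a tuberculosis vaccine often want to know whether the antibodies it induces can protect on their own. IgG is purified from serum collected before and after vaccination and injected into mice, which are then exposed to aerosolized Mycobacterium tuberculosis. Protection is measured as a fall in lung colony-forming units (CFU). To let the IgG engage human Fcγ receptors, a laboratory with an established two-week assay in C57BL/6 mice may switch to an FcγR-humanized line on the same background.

The most important decision is to reset the harvest date. Untreated humanized mice can harbor fewer lung bacteria than wild-type mice at two weeks, although burdens are broadly similar by four. Keeping the old date may leave so little room for a reduction that protective IgG appears inactive. Proceed as follows.

1. Establish a baseline if resources permit. Infect untreated mice of both strains in a single aerosol run, and count lung CFU at two, three and four weeks in seven or eight animals per strain and time. Adopt the first time at which humanized burdens are near wild-type levels and well above the detection limit.

2. If only one harvest is affordable, schedule it for about day 21. Mouse antibodies against human IgG typically rise only after four to five weeks, so they seldom justify an earlier finish.

3. Inject intraperitoneally one day before infection and again ten days after it to sustain exposure. For a potent monoclonal, 50 μg per injection is a starting point. Polyclonal IgG needs its own dose selection, because only a fraction recognizes the bacterium.

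4. Calculate group size for 80% power as roughly 16 × (SD/difference)², in log10 CFU, using the humanized line's own SD. An assumed SD of 0.4 and a target difference of 0.5 call for about 11 mice per group. Groups can be balanced by sex.

5. Keep lungs as the primary outcome, since spleens may yield no colonies at three weeks. Treat undetectable counts as left-censored, for instance in a Tobit model.

6. At harvest, verify that control burdens could have revealed the expected reduction, and compare anti-human titers with baseline.

This guidance rests on limited experience with the Erdman strain. The cause of the early gap is unknown, colony effects remain possible, and day 21 has not been shown to be the best date. Any other engineered line requires its own time course.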